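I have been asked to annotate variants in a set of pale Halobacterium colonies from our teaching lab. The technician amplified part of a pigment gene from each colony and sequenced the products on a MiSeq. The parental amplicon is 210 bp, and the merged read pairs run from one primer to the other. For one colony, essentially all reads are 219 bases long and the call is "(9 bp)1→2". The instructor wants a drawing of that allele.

With shotgun reads from this organism, I would suspect an insertion sequence, since a read cannot cross an entire element and the call may show only its duplicated target. Here, though, each merged read covers the whole product, including both flanks and both adjacent copies. The product is exactly nine bases longer than the parent's, which leaves no room for an element. The structure is already settled. I will draw two copies side by side, translate across the junction and record a nine-base tandem duplication, with no further PCR.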